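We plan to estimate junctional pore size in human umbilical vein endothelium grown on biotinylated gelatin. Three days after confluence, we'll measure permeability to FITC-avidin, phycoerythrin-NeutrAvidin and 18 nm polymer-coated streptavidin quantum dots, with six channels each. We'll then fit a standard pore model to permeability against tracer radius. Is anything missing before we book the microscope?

One curve through three tracers treats them as differently sized versions of the same traveller. When a member of such a series differs in material, it may find a passage closed to the others, and the model will misread that extra transport as wider pores.

The odd member here is the dot. In cultured rat microvascular endothelium, such dots appear to cross cell bodies, and their resting apparent permeability can be about fourfold that of the much smaller avidin. The coating is a possible but unproven cause. I can only suspect the same in your cells, but it would inflate the fitted radius or suggest large junctional gaps that don't exist.

Permeability follows size only within a common route, so add a pilot that assigns one to each tracer. Perfuse each at about 0.1 µM in 1% albumin for twenty minutes, and overlay the deposits on cell outlines and nuclei. Finish the protein runs with 10 nM platelet-activating factor, which should bring out their leak sites. Lines and corner spots indicate junctional passage, while diffuse signal that spares nuclei suggests passage through cells or retention within them. If the dots give the diffuse pattern, report their apparent permeability separately and keep only the proteins in the pore analysis.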